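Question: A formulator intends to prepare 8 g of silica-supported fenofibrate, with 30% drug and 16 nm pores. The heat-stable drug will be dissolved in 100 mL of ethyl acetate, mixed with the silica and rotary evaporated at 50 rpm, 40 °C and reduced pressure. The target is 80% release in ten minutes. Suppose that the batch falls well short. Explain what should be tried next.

Model answer: The procedure removes a solvent that is still needed to deliver the solute. In processes of this kind, delivery may be interrupted when the solution saturates and crystals begin to grow. Since solubility usually rises with temperature, a cool process leaves less opportunity for delivery than a hot one.

Here the destination is the pore surface, and fenofibrate probably crystallizes before all of it has been adsorbed. The crystals dissolve slowly, making 30% appear too ambitious. Cutting the loading would sacrifice dose per gram, while changing solvent would address a variable that tends to matter less.

The evaporation temperature should be raised first. The same mixture should be boiled at atmospheric pressure, at 77 °C in a vented system, until no liquid is visible, which takes up to about half an hour. Vacuum belongs only to the final drying, below 10 mbar for 30 minutes, because it lowers the liquid's boiling temperature regardless of the bath. This should bring the target within reach, to be confirmed by dissolution testing that includes non-sink conditions.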